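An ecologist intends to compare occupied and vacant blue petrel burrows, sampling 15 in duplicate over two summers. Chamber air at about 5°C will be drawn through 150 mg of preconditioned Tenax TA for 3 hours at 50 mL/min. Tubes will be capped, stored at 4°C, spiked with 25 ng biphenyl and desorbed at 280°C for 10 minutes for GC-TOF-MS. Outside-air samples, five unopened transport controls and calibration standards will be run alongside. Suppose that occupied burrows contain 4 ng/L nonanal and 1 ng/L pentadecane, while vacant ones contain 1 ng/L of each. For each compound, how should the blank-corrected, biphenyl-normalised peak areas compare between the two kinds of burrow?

The corrected, normalised nonanal peak should be about four times as large in occupied burrows as in vacant ones, while the pentadecane peak should be about the same in both.

Each tube samples 50 mL/min for 180 minutes, or 9 L of air. An occupied burrow therefore supplies 36 ng of nonanal and 9 ng of pentadecane, and a vacant one supplies 9 ng of each. Relative to 25 ng of biphenyl, the mass ratios are 1.44 versus 0.36 for nonanal and 0.36 in both cases for pentadecane. These amounts are readily measured by GC-TOF-MS, and the standards will define the linear range.

The proportionality depends on the tubes retaining what enters them, so it is reasonable to ask whether three hours of pumping could carry either compound through just 150 mg of sorbent. That would require 9 L, or 60 L per gram, to approach the breakthrough volume. For compounds as heavy as these, breakthrough volumes on Tenax TA are roughly thousands of litres per gram or more at room temperature, and retention is stronger still at 5°C. Tens of nanograms are far too little to saturate the bed, and because Tenax is hydrophobic, damp burrow air will barely reduce that margin. Both compounds should be trapped essentially completely and released efficiently at 280°C.

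Blank correction removes background from the tubes and transport, and biphenyl corrects for run-to-run variation in desorption and instrument response. Equal masses of nonanal and pentadecane need not give equal areas, but each compound's response factor cancels when it is compared with itself across burrows. The expected occupied-to-vacant ratios are thus 4:1 for nonanal and 1:1 for pentadecane.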